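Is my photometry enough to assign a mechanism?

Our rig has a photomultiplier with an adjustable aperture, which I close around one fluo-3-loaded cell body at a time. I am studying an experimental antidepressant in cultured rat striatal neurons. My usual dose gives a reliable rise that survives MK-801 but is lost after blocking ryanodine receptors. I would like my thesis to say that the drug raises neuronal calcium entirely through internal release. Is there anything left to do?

Yes, because your aperture excludes the dendrites, where NMDA receptors are concentrated. It admits light from the soma, which is full of ryanodine-sensitive stores. You could get those very traces while the drug drives plenty of NMDA receptor influx. Your inhibitors agree, but they share a blind spot.

The most valuable addition is an uptake assay on sister cultures. Apply ⁴⁵Ca together with the drug for ten minutes, wash using ice-cold calcium-free buffer with 2 mM EGTA, lyse the cells and count. A fluorescence plate reader offers only supporting evidence, since it drifts and misses small changes.

Include vehicle and several doses, as the soma may show an MK-801 effect only above your usual one. Run each without blockers, with 0.5 µM MK-801, with store blockers, and with both. Check your MK-801 against glutamate. Ryanodine alone misses some releasers, so try 200 µM together with 2.5 µM bastadin 12.

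Next, borrow a camera or confocal and image those conditions with the processes in focus. Set fixed rules for outlining somata, neurites and all cellular area on baseline frames, and make sure NMDA gives a signal in each. Keep the neurite trace separate so that bright somata cannot bury it. Remove background and take (F − F₀)/F₀, using each region's resting signal as F₀. Look at roughly one and five minutes, because block can be plainer on the plateau.

Calculate fractional block as 1 − (drug with blocker − blocker alone)/(drug − vehicle). Those controls matter, since MK-801 can cut basal uptake by about half and store blockers can raise it. Don't blend counts and fluorescence into source percentages.

If MK-801 prevents the extra uptake, NMDA receptors participate, though the drug need not bind them. If store blockers spare it, it probably doesn't need release. The dendritic location is inferred from limited evidence, and your images will test it. Meanwhile, write that the somatic rise is store-dependent and NMDA receptor involvement elsewhere is unresolved.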